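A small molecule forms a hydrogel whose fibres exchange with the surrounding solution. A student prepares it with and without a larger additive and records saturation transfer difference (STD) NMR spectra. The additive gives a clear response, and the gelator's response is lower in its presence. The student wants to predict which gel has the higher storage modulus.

**1. Do these spectra show that the additive displaces gelator and weakens the gel?**

They do not. That inference assumes a fixed number of sites, whereas fibres can grow by taking in additives, including large ones that visibly exchange. Both a larger free pool and slower release can reduce gelator STD, so the modulus could be higher, lower or unchanged.

**2. What should the student measure next?**

The student should locate both components in settled gels with equal total gelator. Fully relaxed proton NMR against a coaxial standard gives dissolved concentrations, and the solid fraction equals 1 − dissolved/total. Carbon-13 cross-polarisation magic angle spinning (CP/MAS) detects rigid additive. The gels must stay wet, since drying deposits solutes.

**3. How do those measurements lead to a prediction?**

Additive STD with broad CP/MAS peaks supports co-assembly, and stiffening is plausible if more gelator is also solid. Weak additive STD without those peaks suggests surface contact, perhaps with no mechanical effect. Increased dissolved gelator suggests softening. Support for these rules is narrow, so rheology should confirm the prediction, with differences near 10% treated as possible noise.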